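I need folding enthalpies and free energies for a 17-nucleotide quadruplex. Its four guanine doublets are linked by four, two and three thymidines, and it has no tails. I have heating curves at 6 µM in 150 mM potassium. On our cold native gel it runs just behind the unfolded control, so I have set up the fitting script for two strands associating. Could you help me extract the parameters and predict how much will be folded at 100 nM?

Your two-nucleotide central loop, between loops of four and three, suggests an anticlockwise chair. That monomer can migrate behind unfolded DNA, so the gel does not justify your two-strand model. Few such chairs have been assigned, so test yours before fitting. The wrong model would distort the enthalpy and predict a spurious loss of folding on dilution.

First collect both cooling and heating traces at 6 µM, using 295 nm and 0.2°C per minute. Hysteresis suggests association and rules out an equilibrium fit. Coinciding traces merely favour one strand.

Next, obtain imino NMR data on cold-equilibrated material. Expect a two-tetrad monomer to show eight resonances, several above 12.0 ppm, that disappear at once in D2O. Multimers resonate chiefly below 11.7 ppm and remain partly protected overnight. Make separate tenfold dilutions of DNA and potassium to see which peaks gain share. Those are monomer peaks, and that species may dominate at 6 µM despite dimers at NMR concentration.

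If the evidence supports a two-state monomer, fit K = f/(1 − f), where f is the folded fraction. Use ΔG = −RT ln K, and obtain −ΔH/R from the slope of ln K against 1/T. The folded fraction will then be unchanged at 100 nM.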